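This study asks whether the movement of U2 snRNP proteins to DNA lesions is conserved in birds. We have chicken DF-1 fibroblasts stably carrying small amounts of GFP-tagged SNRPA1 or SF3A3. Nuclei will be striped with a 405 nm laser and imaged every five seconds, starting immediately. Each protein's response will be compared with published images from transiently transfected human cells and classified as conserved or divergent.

No protein will be called divergent from an untreated stable line alone. When most molecules are committed to splicing, too few may be available to form a stripe, whereas transient transfection can provide spare protein. A difference in expression could thus pass for a difference between species.

The primary comparison will cover four conditions at identical laser settings: vehicle, 50 μM DRB, 100 nM spliceostatin A, and transient expression at two to four times the stable level. Pretreatments will last one hour, because day-long exposure can deplete repair proteins. We will record each nucleus's starting brightness.

After background subtraction, the track's fold change will be divided by the whole nucleus's fold change. Values above one will indicate recruitment and values below one exclusion, provided they exceed the variation in undamaged regions. GFP alone must show no recruitment.

If both drugs and higher expression uncover a stripe, we will report a conserved capacity for recruitment, leaving endogenous behaviour open. SF3A3 will be assessed separately, as its exclusion may deepen. Because the availability explanation comes from one human protein in one cell type, we will test whether treatment accelerates photobleaching recovery in undamaged DF-1 nuclei.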